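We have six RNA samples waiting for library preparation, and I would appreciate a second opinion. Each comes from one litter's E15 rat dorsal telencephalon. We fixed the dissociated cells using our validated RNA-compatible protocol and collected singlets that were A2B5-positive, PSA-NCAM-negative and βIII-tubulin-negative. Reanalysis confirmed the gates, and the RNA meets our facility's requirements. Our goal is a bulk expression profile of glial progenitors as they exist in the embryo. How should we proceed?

A hasty assessment would label these samples mostly neuronal and have you discard six useful preparations. That concern applies when cells from this region are chosen on A2B5 and PSA-NCAM alone. Postmitotic neurons then outnumber progenitors by around four to one, and clearing a live preparation takes about seven days with bFGF on fibronectin/laminin and two passages.

Your gates also excluded βIII-tubulin+ cells, so those neurons have already been removed. Starting over with cultured cells would only take you further from the embryonic state.

Go ahead with the libraries. Choose a kit suited to fixed material and your RNA fragment sizes, prepare all six together, and sequence them in a shared pool. Examine mapping rates, library complexity, gene-body coverage and agreement among litters. Normalize the counts in the ordinary way, without any adjustment for neuronal dilution.

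When you write it up, give the fixation conditions and all three gates. Describe the population by its markers, because fixed cells cannot be differentiated to show that they produce only glia.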